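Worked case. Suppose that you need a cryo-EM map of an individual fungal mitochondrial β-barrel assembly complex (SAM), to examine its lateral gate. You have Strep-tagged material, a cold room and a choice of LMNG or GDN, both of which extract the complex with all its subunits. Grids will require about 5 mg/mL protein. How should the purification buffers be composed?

Most people would first fear that the complex will fall apart, but either detergent keeps it whole. The opposite risk remains, since particles lifted out of a bilayer can gain partners. Edges that could not meet in the membrane become mutually accessible, and gentle conditions preserve the resulting contacts.

With only salt, glycerol and detergent, SAM barrels join edge to edge as inverted dimers with open gates. Keeping these confuses the interpretation of the gate, and discarding them wastes protein.

The remedy is empirical: 200 mM arginine, present from solubilization through elution, enriches single complexes, probably by weakening nonspecific association. Include it in 100 mM Tris-HCl and 150 mM NaCl, checked at pH 8.0. For extraction, add 10% glycerol, protease inhibitors and finally 2% LMNG. For washing, use 0.02% GDN and 1 mM EDTA instead, adding 2.5 mM desthiobiotin to elute. Omit arginine during size exclusion, concentrate, and verify the enrichment on blue-native PAGE against an untreated preparation.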